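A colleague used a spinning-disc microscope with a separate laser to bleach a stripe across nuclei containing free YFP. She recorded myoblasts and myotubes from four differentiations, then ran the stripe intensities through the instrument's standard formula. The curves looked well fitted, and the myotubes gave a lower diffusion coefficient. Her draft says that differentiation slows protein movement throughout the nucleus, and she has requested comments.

The claim needs another analysis. In a stripe, just as in a spot, fast molecules move in and out during illumination while slow ones take the full dose. A slow population of a few percent can therefore depress a single coefficient while the curve still looks convincing. Treating the bleach as instantaneous depresses it too.

She should simulate her stripe inside each closed nuclear outline, including the laser exposure and camera switching delay, and adjust bleaching to reproduce the first image. After normalising simulation and data alike, she should fit one component to each cell type.

Some labs detect slow free fluorescent protein and others do not, so her own averaged residuals must decide. If an early deviation recurs across differentiations, she should refit the full curves with two pools, keeping the second only if the deviation disappears. A poorly determined slow coefficient can be shared across nuclei, then fixed at 0.5 and 1 µm²/s to test the conclusion.

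The revision should compare fast coefficient and slow fraction separately. Only a reduced fast coefficient supports general slowing.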